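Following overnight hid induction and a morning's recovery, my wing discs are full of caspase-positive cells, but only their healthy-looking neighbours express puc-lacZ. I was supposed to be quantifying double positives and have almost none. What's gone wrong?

Your induction is probably too long. Dying cells can activate JNK, but puc-lacZ appears hours after caspase activation and fades late in apoptosis, probably as the cells are dismantled. Overnight induction plus recovery can miss that window, leaving only survivors labelled. Both stains evidently work.

Here is how I'd get the quantification done.

1. Shorten the pulse, even if it kills fewer cells. Assuming you use Gal80ts, try 6 hours at 30 °C, then 6 hours at 18 °C. Keep the recovery, since the reporter needs time to appear. Compare with discs fixed straight after the pulse and identically shifted controls lacking hid.
2. Treat those times as starting points. If caspase is active but the reporter is at baseline, extend recovery. If death is extensive and only survivors are labelled, shorten the pulse again.
3. Score single confocal sections with DAPI, because projections put basal corpses beneath living nuclei and create false overlap.
4. Also measure caspase-positive volume and puc-lacZ cell number or area per disc, since fragmented corpses can't be counted reliably. Use 10 to 15 discs, excluding the normal puc expression in the stalk and peripodial cells.

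Show the images to whoever asked for double positives. If they only wanted the survivors' JNK response, your existing slides probably already provide it. In the repeat, mark the driver domain with GFP, since those neighbours may be responding to their own Hid.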